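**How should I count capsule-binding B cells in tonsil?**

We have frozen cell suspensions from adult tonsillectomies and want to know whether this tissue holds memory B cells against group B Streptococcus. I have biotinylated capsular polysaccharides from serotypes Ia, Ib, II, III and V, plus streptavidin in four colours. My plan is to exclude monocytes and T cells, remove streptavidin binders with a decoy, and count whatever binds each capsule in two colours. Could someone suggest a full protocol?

**Best answer**

Add a Siglec-9 block before the probes. These capsules end in α2,3-linked sialic acid, and some B cells apparently capture them through Siglec receptors, regardless of antibody specificity. Being B cells, they survive your dump channel. Because they bind the sugar itself, they also ignore the decoy and take up both colours, inflating your counts.

1. Give each serotype its own colour pair. Four colours make n(n−1)/2 = 6 pairs, leaving one empty.
2. Assemble each colour separately, adding streptavidin gradually until the polysaccharide-to-streptavidin molar ratio is 4:1. Quench with 28 µM biotin, and spin out aggregates at 2,500 × g for five minutes before use.
3. Incubate cells with viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS containing 0.5% BSA and 2 mM EDTA.
4. Stain surface markers for 20 minutes on ice and wash.
5. **Add unlabelled anti-Siglec-9, such as R&D Systems MAB1139, at 10 µg/mL.** Timing is unsettled, but try 15–20 minutes on ice without washing.
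6. Set aside a no-probe control. Stain the rest for 30 minutes on ice, titrating around 2.5 µg/mL, and wash.
7. **Count B cells carrying their assigned two colours and neither of the others.** Report cells binding several serotypes separately, since some may be truly cross-reactive.

Evidence for the block is limited and gives no correction factor, so split a tonsil sample and stain it with and without the antibody. Cells binding several serotypes should decline while single-serotype populations remain.

Also pre-incubate an aliquot with unmodified polysaccharide, starting at 100 µg/mL for 30 minutes. Only the matching population should fall. Include another serotype as a control, because free capsule can compete for Siglecs too. Finally, confirm that antiserum-coated beads bind only their matching probe, and estimate your detection limit from the empty pair.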